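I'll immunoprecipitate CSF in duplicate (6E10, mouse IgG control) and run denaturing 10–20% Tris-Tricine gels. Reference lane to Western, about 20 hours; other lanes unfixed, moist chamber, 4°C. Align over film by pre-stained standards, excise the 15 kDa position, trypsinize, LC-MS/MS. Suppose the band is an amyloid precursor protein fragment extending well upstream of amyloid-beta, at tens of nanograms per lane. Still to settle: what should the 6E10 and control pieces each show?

My first thought is that the reference lane is immobilized promptly, while the lanes I cut sit unfixed for 20 hours. Could the band diffuse away? Taking a rough diffusion coefficient of 10⁻⁸ to 10⁻⁷ cm²/s in cold, dense gel, I get about 0.4 to 1.2 mm of spread. That broadens the band without moving its centre. I would need several millimetres to lose it, so a 3–4 mm slice should retain most of it. Tens of nanograms is a few picomoles, ample for LC-MS/MS.

Next I wonder about the calibration. Pre-stained standards migrate differently from unstained proteins, but I am using them as landmarks between matching lanes, so that error cancels. Shrinkage wouldn't cancel, but the moist chamber limits it, and I can check that the markers line up on both sides of the band.

Does the control match the background? Both pieces share the CSF, beads and handling. The antibodies differ, so their debris may too, but intact light chains run near 25 kDa, and mouse immunoglobulin won't be mistaken for amyloid precursor protein.

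I therefore expect the 6E10 piece to give several precursor peptides from upstream of amyloid-beta, probably with peptides covering the epitope region, such as MDAEFR and HDSGYEVHHQK, depending on where the fragment ends. The control piece should give no precursor peptides, or only traces. Both will probably contain keratins, trypsin and abundant CSF proteins of similar size, such as transthyretin and cystatin C. Upstream peptides specific to the 6E10 piece would distinguish the extended fragment from an amyloid-beta oligomer.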